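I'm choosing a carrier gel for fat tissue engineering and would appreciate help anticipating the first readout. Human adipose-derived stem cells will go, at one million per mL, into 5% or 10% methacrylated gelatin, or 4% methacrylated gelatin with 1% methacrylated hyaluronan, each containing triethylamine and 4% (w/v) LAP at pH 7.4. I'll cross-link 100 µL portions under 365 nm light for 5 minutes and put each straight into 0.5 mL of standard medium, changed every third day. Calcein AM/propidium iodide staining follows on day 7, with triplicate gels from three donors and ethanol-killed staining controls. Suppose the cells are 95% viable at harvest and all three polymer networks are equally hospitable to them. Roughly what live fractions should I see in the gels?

Your cells will meet the initiator as well as the polymers, and 4% LAP is about 136 mM, against the roughly 2–17 mM commonly used for encapsulation. As a lithium salt, it adds up to about 270 mOsm/L, nearly doubling the osmolarity of an isotonic precursor. Illumination then adds a heavy radical burden. Brief osmotic stress alone might be survivable, but the exposure continues: 100 µL equilibrating with 0.5 mL leaves about 23 mM lithium, with residual initiator and photoproducts, until day 3. Together, these exposures are likely to cause substantial death.

The stain could understate that loss. Calcein reports esterase activity inside intact membranes, while propidium iodide needs retained nucleic acid. Cells killed on the first day may disintegrate or stain poorly by day 7, so a few survivors can give a respectable percentage. Freshly ethanol-killed controls won't reveal this, and you should compare live cells per volume with the 100,000 seeded per gel.

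I would expect poor survival in all three gels, as a rough estimate well below half of the seeded cells and possibly almost none. The stained live fraction will probably be low too, and any differences could reflect initiator exposure rather than scaffold suitability. Check whether 4% was meant to be the stock concentration. Use about 0.05–0.1% final LAP, confirm gelation with the shortest workable exposure, rinse the gels in medium, and add a day 1 stain. With those changes, roughly 80–95% viability in all three is reasonable.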